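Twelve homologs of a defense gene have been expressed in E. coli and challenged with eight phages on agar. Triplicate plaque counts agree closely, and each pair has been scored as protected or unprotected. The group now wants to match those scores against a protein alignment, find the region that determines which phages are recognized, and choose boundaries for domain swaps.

Measure phage multiplication in liquid for all 96 pairs before interpreting the alignment. The reason follows from how plaques arise.

If each infection yields b progeny, n cycles multiply the phage by roughly b^n. A defense that leaves a fraction f of that yield gives (fb)^n. A plaque counts once whenever it grows large enough to see, so counts can ignore f in every replicate. The ratio of total yields, (1/f)^n, preserves it: quartering the yield gives a 64-fold difference after three cycles. An "unprotected" homolog may therefore recognize the phage, misdirecting your swaps.

To obtain that ratio, infect equally dense, equally fast-growing defense and empty-vector cultures at 0.001 to 0.01 phage per cell. Sample after at least hundredfold control amplification, before the plateau. Remove cells and titer on one defense-free host. Calculate R = final titer / input titer, then average log10(R control / R defense) over at least three biological replicates.

Compare homologs within each phage, keeping the plate scores alongside, since evidence favoring liquid comes from only one defense family.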